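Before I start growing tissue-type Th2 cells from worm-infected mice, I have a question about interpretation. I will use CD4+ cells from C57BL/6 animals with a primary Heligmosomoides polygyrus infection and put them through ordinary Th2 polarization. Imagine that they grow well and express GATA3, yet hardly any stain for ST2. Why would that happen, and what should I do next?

Ordinary polarization lowers the frequency and number of ST2+ cells from these primed cultures, even with IL-33 supplied. The ingredient mainly responsible is anti-CD3/CD28. How it acts remains open: it might silence the ST2 response, or responsive cells might die or be outcompeted.

Whichever is true, start fresh cells without anti-CD3/CD28, IL-4 or anti-IFN-γ. Five days in 100 U/mL human IL-2 with 25 ng/mL IL-33 produces the population you want. To increase output, add IL-25 and TSLP jointly (25 ng/mL apiece), as neither helps separately.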